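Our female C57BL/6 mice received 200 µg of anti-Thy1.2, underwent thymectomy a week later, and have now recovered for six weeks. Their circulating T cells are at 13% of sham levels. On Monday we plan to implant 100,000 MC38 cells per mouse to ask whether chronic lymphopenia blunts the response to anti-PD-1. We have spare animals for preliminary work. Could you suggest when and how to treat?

Most people would give anti-PD-1 as soon as tumors are palpable. At that stage, even your depleted mice may have enough T cells to respond, masking their disadvantage.

Use the spare animals to compare antibody with isotype in both hosts at several sizes, including 100–200 mm³. Some laboratories see responses in that range and others do not. If your hosts separate, antibody alone will do.

Otherwise, implant in the thigh and randomize each host at 100–150 mm³, on day 0. That day, give all four arms 12 Gy locally with the body shielded, plus cisplatin at 4 mg/kg intraperitoneally. Inject anti-PD-1 or isotype at 10 mg/kg intraperitoneally on days 2, 5 and 8. Measure three times weekly until the approved humane endpoint, and test host × treatment × time using a mixed model on log volume.

The anticipated pattern is antibody benefit only in shams, probably because T-cell expansion becomes limiting. It is not widely replicated, so pilot this regimen too. If shams gain nothing, the comparison cannot answer your question.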